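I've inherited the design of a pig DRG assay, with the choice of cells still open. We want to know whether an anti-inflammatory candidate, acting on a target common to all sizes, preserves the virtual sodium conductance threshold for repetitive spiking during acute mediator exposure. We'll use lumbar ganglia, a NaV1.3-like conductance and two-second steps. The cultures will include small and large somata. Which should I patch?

Whichever I choose, I'm also choosing a baseline. When that lies just short of the treatment's endpoint, the available effect shrinks while recording noise remains.

Small putative nociceptors would be my instinct, but in other DRG preparations they are almost repetitive already. If pig cells are similar, I could miss even full protection.

Medium–large neurons are the better bet, since elsewhere their threshold falls about 45–65%, versus 10–30% in small ones. I'll check that ordering and locate the pig's size cutoff in a vehicle pilot. I'll reset to −65 mV, find each condition's own rheobase, and titrate conductance until it evokes over three spikes. After dividing by capacitance, I'll analyse absolute falls, so that cells dropping all the way to zero stay in the dataset.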